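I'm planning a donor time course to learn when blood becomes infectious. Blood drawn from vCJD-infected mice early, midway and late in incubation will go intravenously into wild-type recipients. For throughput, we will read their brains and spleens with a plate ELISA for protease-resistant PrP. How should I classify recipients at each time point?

Your ELISA targets the same protein and tissues as blots, which miss over half of neurologically sick blood recipients, including some carrying prions. Check it against a fuller examination.

Stain spinal cord for PrP, since deposits can be confined there. Other cases stain negative, so also record weakness and grade brain and cord lesions blind. Include healthy survivors and age-matched recipients of uninfected mouse blood.

Classify unexplained signs or lesions without abnormal PrP as suspected disease, reported separately. Call a time point negative only when all these readouts are clear.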